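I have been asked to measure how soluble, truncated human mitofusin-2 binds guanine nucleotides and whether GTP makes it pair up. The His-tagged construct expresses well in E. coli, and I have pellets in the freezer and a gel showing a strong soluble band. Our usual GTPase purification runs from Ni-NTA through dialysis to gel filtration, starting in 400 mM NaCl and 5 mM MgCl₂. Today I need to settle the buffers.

Binding and assembly signals come from empty sites and free monomers, and our usual buffers would leave MFN2 holding bacterial nucleotide and mostly dimeric. Magnesium generally stabilizes bound nucleotide, while high salt probably loosens the dimer, so I will change both.

I will omit magnesium and use 1 M NaCl for lysis and Ni-NTA, then dialyze overnight in 800 mM NaCl, still without magnesium. Only at gel filtration will I introduce 150 mM KCl and 5 mM MgCl₂. Before measuring, I want monomers by light scattering and no nucleotide by HPLC of a denatured aliquot.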